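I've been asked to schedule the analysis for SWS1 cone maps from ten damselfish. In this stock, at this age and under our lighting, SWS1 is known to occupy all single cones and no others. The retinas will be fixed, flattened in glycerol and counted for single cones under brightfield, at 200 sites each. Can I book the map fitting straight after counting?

These densities rely on delicate surface cells staying put, and harsh preparation can pull apart whatever is poorly secured. Even after formaldehyde fixation, some mitochondrial complexes separate in detergent, probably for want of enough crosslinks. Opsin maps can have a similar weakness: wholemount hybridization apparently dislodges cones, lowering densities and shifting peaks.

But that takes the hybridization treatment, and my retinas go from fixative to slide without it. With identity already settled, each single cone counts as one SWS1 cell.

I'll book the fitting as planned. I'll divide counts by frame area, aim for the usual coefficient of error below 0.1, and smooth with a Gaussian kernel matched to the grid spacing.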